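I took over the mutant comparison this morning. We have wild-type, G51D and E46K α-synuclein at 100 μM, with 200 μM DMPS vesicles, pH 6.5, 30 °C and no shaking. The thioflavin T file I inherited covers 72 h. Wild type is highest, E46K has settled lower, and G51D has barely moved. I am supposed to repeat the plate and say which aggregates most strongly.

Another 72 h would miss what matters. On these vesicles, G51D can lie quiet and E46K can pause between rises for 200–300 h, then both can outshine wild type roughly fiftyfold or more. I'll reserve 600 h and read every well for at least 400 h. I'll set the gain so wild type levels off below 1% of the detector's range, leaving room for that climb. Since fibrils change even during flat stretches, I also need a starting circular dichroism spectrum and spare wells for spectra and electron microscopy at 200, 400 and 600 h.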